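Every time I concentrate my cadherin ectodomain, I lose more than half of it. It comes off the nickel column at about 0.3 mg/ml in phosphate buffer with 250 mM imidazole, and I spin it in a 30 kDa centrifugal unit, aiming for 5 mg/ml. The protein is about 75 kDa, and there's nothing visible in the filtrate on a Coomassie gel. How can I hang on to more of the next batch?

Your cadherin is probably aggregating at the membrane because it lacks calcium, which rigidifies the linkers between its domains. Change the buffer before concentrating, removing the phosphate first so that calcium phosphate doesn't precipitate.

1. Wash and elute the nickel column in 20 mM HEPES or Tris, pH 7.5 to 8, with 150 to 300 mM NaCl and your usual imidazole, including 2 mM calcium chloride once the phosphate has washed through.
2. Dialyse or desalt into the same calcium buffer without imidazole.
3. Use one small, prerinsed regenerated cellulose unit to limit adsorption. Your 30 kDa cutoff is fine.
4. Spin at about 2,000 g for five minutes at a time, mixing gently between spins, because protein becomes far more concentrated at the bottom.
5. Rinse the membrane with a little buffer afterwards to recover what remains.

Try a small portion first, tracking total protein as the volume falls. Early loss suggests adsorption, so try another membrane or pretreat it with Tween 20 and rinse well. Late loss or cloudiness suggests a solubility limit, so add 5% glycerol or 100 mM arginine, or stop at 2 mg/ml. If losses persist, step elution from a small anion exchange column will concentrate it without a membrane.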